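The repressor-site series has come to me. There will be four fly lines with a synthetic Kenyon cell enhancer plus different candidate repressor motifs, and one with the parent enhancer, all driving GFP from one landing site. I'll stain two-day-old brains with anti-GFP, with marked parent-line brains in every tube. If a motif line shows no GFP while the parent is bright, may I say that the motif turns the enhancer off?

A failed stain would be everyone's first objection, and bright parent brains in the same tube would answer it. Yet that control lives in another animal, and I'm assuming that both animals contain the same cells. Where a specimen can lose the very thing that generates the readout, a good control next door can't make its blank interpretable.

The motif line might have no Kenyon cells left, or cells with an altered identity. I'd then credit the motif with repression that I hadn't demonstrated. Since darkness is the result we're hoping for, I'd be unlikely to question it.

I must see an independent Kenyon cell marker in the dark line before I write "off". I'll add mouse anti-Dachshund to the rabbit anti-GFP, use spectrally distinct secondaries, and score both through the full cell body clusters in about ten brains per line. The parent brains will define normal size and intensity. Normal clusters without GFP would support repression at this age. If Dachshund is gone from the clusters but persists elsewhere, I'll write that activity could not be determined, give the brain counts, and request an independent transformant.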